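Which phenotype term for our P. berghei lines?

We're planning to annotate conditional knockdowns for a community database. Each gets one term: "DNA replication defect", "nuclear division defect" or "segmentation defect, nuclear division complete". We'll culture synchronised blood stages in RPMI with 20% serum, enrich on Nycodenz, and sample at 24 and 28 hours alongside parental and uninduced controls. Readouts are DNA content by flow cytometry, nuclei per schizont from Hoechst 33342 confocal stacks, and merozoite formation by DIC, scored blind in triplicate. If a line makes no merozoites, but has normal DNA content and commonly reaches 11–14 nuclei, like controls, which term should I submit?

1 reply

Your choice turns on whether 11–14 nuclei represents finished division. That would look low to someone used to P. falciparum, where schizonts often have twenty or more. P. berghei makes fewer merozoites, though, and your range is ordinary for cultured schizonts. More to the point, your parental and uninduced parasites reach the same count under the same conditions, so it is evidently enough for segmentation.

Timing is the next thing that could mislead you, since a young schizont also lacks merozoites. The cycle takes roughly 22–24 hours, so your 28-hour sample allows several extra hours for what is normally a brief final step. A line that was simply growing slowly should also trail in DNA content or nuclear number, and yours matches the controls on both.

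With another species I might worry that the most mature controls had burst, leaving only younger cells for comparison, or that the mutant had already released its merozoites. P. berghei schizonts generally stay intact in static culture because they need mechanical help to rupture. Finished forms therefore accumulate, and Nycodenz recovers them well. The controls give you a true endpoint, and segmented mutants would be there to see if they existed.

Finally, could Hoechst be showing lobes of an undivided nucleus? It could, because Plasmodium keeps its nuclear envelope while chromosome sets move apart. The final division comes with segmentation, which is just where your line stops. Its genomes might have separated normally and still share envelopes in pairs. Neither flow cytometry nor better DNA imaging would distinguish that from finished division, so the match with controls may be a match in DNA foci only.

Leave division unresolved for now, and hold back the segmentation-only term. Score Giemsa nuclei and Hoechst foci separately in the same samples, comparing the share of schizonts above ten with controls. Many foci but few Giemsa nuclei would suggest that the last division failed. Since crowding can also lower a Giemsa count, confirm with an envelope marker or electron microscopy before asserting that division failed or finished.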